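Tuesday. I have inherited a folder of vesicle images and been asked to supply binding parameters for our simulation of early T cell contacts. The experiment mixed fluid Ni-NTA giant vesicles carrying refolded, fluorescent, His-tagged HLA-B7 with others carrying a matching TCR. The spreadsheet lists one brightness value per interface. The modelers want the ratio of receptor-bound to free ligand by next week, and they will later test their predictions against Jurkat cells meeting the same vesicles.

I could convert all the excess brightness into TCR bonds, but that assumes HLA stays evenly spread without a receptor. Class I prepared this way can make vesicles adhere and gather between them unaided. I would be handing over inflated binding, and every simulation would inherit it.

So my first request is for HLA vesicles alone, from the same prep and at the same loading, plus TCR vesicles alone. If we have to start over, I'll use 1.25–2.5 pmol protein with around 1.6 µg lipid in 200 µl for half an hour. I also want CD58 alone as a negative and a mixture of CD2 and CD58 vesicles as a positive.

Next I'll recompute the spreadsheet as R = I(contact) / [I(free A) + I(free B)], using means with background removed. Merely stacking two membranes gives 1. If HLA alone exceeds that while a lipid dye sits near 1, I have self-binding. I need means from at least three preparations.

Can I tell who is touching whom? If not, we must reimage with a separate lipid dye in the TCR population. The modelers get HLA–TCR values, with HLA–HLA values listed separately. I won't simply subtract one from the other, since they are different interfaces.

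For the Jurkat comparison, I'll map patches before the cells go in and dilute the vesicles, since the model assumes even coats. The denominator becomes the one vesicle's free membrane, away from neighboring vesicles. A weaker peptide on B7 and ZAP70 recruitment will test recognition, which can survive self-binding.

I should warn them against building HLA self-association into simulated cell membranes. The evidence is from a single lab's vesicles, and refolding, dye or aggregates might be responsible. Fresh size exclusion, mostly unlabeled protein and a density titration would help me check.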